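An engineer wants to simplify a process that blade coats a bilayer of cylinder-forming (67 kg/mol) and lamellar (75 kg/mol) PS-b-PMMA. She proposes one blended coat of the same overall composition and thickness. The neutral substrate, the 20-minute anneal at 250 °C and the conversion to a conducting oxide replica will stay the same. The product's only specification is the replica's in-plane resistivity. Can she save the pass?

Start from what the electrical measurement records. For a replica strip of length L, width W and thickness t, a resistance R gives an effective resistivity ρ = RWt/L. That value depends on the oxide itself and on the connected paths it inherits from the polymer.

With the conversion unchanged, the coating route matters only to the extent that it changes how well those paths conduct along the film.

Coating history can survive annealing. In purely cylinder-forming PS-b-PMMA on a neutral substrate, two 80 nm coats yield upright PMMA cylinders and one 160 nm coat yields random ones. A product that needed vertical channels would therefore call for comparing cross-sections before a pass was dropped.

Here, however, the requirement is ρ alone. For this pair of polymers, the bilayer and the blend give nearly identical in-plane resistivity after 20 minutes at 250 °C. It follows that either route serves the product equally well. She should switch to the single blended coat and keep her routine resistivity check.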